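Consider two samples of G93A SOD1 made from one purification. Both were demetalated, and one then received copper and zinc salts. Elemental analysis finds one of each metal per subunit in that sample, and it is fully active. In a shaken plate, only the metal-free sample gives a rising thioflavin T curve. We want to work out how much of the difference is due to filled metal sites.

A quick verdict of complete protection would assign to bound metal everything that happened during loading. Follow the sample's history, and the necessary controls emerge.

Copper can do two things: occupy its site and catalyze oxidation of free cysteines, sometimes irreversibly. Elemental analysis counts metal, and activity reports on the catalytic site, so an oxidized chain can pass both. The flat curve therefore reflects binding together with any modification.

1. To separate them, we need metalated protein that escaped loading. Keep some as purified from cells and measure its occupancy, since copper is often short.

2. An oxidized cysteine cannot react with maleimide, so labeling reveals the hidden variable. Treat as-purified, apo and loaded protein at 0.5 mg/ml with 3 mM fresh 5 kDa maleimide-PEG in 1% SDS, pH 7, for three hours at 37 °C. Each label slows the chain on SDS-PAGE. Buried cysteines may label incompletely, making the as-purified lane the reference. A variant lacking free cysteines should not shift.

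3. Missing thiols could reflect disulfides or added oxygen. Check whether reducing the protein and removing the reductant restores labeling, and look for intact masses raised by 32 or 48 Da.

4. Resistance is most informative where cell-metalated protein aggregates, because loaded SOD1 can stay flat even there. Shake both with a Teflon bead at 37 °C in 0.1 M TCEP at pH 7, running well beyond the usual lag of 10 to 35 hours.

5. An effect of binding should leave with the metal. Strip the loaded sample and repeat.

Preserved thiols together with restored aggregation justify crediting binding. Failing that, compare as-purified with apo-protein and state the occupancy. Until then, report only that fluorescence did not rise during the run, with binding and modification unresolved. Metals probably do protect, and oxidation is tied to the block only by correlation, since loading also raises copper content.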